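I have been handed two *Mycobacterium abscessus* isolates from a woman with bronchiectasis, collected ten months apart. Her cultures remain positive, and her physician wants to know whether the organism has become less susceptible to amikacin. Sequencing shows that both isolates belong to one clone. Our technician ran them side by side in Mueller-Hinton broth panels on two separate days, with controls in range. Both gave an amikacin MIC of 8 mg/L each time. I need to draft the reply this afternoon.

I will report that amikacin susceptibility shows no detectable change. I would distrust matching broth MICs if the question concerned durlobactam, because *M. abscessus* that loses PonA1 can become more than sixteenfold more resistant on agar while moving twofold at most in broth. That would call for retesting the pair by agar dilution. But this request concerns amikacin, for which broth microdilution is the established test and acquired high-level resistance shows up plainly. My ratio is 8/8 = 1, it repeated, and the controls passed, so the reply can go out.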